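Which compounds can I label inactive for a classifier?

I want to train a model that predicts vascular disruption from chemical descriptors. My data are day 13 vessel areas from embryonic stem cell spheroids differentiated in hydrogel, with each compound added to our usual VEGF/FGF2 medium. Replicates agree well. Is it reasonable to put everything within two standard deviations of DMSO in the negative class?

That cutoff could teach your model that some real disruptors are inactive. Your negatives only show unchanged area when VEGF and FGF2 are supplied. These factors favor outward sprouting, while unsupplemented spheroids start building vessels internally. Controls end up looking alike, but their vulnerabilities differ. BMP inhibition, for instance, can look milder with supplements than without.

Repair the labels before fitting anything:

1. Confirm that your line makes networks without the factors, since this behavior has not been established across lines. If it cannot, use the lowest supplementation that works.
2. Rerun the compounds with and without 50 ng/mL VEGF and 20 ng/mL FGF2, side by side.
3. Score area, branch count, branch length and abnormal morphology against DMSO in the same medium, using that medium's scatter for your cutoff.
4. Label a compound active if it scores in either medium. Call it inactive at that dose only if it is quiet in both.

If you cannot rerun them, describe the model as predicting area changes in supplemented medium only.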